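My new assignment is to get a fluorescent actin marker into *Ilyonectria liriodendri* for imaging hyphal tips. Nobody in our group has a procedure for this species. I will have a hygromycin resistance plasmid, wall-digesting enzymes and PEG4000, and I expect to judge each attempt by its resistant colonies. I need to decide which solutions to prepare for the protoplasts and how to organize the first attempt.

I will start with mannitol. In the related *I. robusta* and *I. vredehoekensis*, it gives roughly 10–40 transformants per 10 µg of plasmid at 200 g/L, while that much sorbitol or sucrose gives hardly any. Kinship makes it a sensible bet for my species, though only my plates can confirm it.

For a litre of STC, I need 200 g mannitol, 7.352 g CaCl₂·2H₂O and 50 mL of 1 M Tris-Cl (pH 8.0). I will warm it to dissolve, look out for crystals, and use it to make 40% PEG4000 too. The relatives barely transform at 20% or 60%.

After checking hygromycin sensitivity, I will digest 72-hour mycelium at 30 °C in NaCl osmoticum with 20 mg/mL driselase and 10 mg/mL lysing enzyme, inspecting it at two and three hours. The protoplasts go into STC at 2 × 10⁷/mL. Then 200 µL gets 10 µg plasmid, 30 minutes on ice, a slow addition of 1 mL PEG, and 30 more minutes on ice. A second tube gets no DNA.

Recovery is overnight at 20 °C in 5 mL TB3 (3 g yeast extract, 3 g acid-hydrolyzed casein and 220 g mannitol per litre). I will embed in 20 mL TB3 with 9 g/L agar and 10 µg/mL hygromycin B, then subculture on potato dextrose agar at 25 µg/mL, adjusting the doses if needed.

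What would change my mind? Better regrowth on sucrose would not, since *I. vredehoekensis* shows that and still transforms best in mannitol. More transformants in another sugar would. If my yield is poor, I will split one batch among all three at equal molarity and plate each on mannitol and sucrose TB3. If all fail, I will check survival and vary the PEG. For the first attempt, I am making mannitol solutions.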